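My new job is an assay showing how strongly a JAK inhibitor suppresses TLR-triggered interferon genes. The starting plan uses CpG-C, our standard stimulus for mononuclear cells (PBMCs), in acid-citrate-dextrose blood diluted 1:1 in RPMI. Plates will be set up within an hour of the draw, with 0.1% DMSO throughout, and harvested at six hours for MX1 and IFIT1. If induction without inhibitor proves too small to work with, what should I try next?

Stale blood is what most people would blame, but ours will be under an hour old. What stands out to me is that the stimulus earned its reputation in separated cells, and I'm putting it into the mixture they were separated from. That can change which response dominates, as well as its size, in which case more reagent or a similar one may achieve nothing. I could spend weeks on higher doses and other oligonucleotides, then wrongly decide that blood can't support the assay.

The direction of the change is something I have to take from observation. In this six-hour preparation, CpG-C and ORN-8L, both oligonucleotides, can produce a predominantly IL-1/NF-κB program with no evident interferon component. Yet R837 and R848, both small molecules, produce interferon signatures. An effect of plasma on oligonucleotides is one untested explanation. Results elsewhere are mixed, so I shouldn't assume it applies to us.

My next move would be to change chemistry and try R848, since the drug question doesn't require TLR9. In the same run I'll include recombinant IFN-α, titrate CpG-C in each donor's blood and PBMCs, and add IL1B and NFKBIA to the readout. If the blood controls work but CpG-C induces interferon genes only in PBMCs, I'll suspect the matrix and build the inhibitor curves on R848.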